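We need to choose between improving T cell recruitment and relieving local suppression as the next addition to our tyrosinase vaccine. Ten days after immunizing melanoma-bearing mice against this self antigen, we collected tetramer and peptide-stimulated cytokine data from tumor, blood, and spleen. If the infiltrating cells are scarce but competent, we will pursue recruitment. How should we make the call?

The usual starting point is IFN-γ producers per tetramer-positive cell, but that could falsely favor recruitment. Tetramer can miss newly primed, low-avidity tumor T cells that strong peptide still triggers, making an impaired infiltrate look scarce and competent.

Instead, divide background-subtracted tetramer frequency by IFN-γ frequency. A value below one only in tumors suggests undercounting. Check this in your animals, since the evidence is limited. Then compare normalized peptide titrations, IFN-γ per responder, TNF-α, and CD107a against spleen. Deficits there support addressing dysfunction. Favor recruitment if quality holds and both counts are low.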